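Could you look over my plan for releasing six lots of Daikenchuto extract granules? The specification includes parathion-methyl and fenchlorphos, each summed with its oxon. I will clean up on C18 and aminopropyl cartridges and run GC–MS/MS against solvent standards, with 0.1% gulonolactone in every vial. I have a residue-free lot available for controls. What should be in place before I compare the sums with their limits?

Check the oxons first. Under your conditions, paraoxon-methyl and fenchlorphos oxon read about half their true level, although you would expect matrix to enhance them. Precision, retention times and ion ratios look normal, so a noncompliant lot could pass.

Take your residue-free lot through cleanup, then spike that extract and plain solvent at the residue limit, both with gulonolactone. After your normal standing time, inject them alternately, three times each. Subtract any unspiked extract signal and divide the extract response by the solvent response.

Below 70%, drop solvent calibration for that analyte. At 70–120% with relative standard deviation at most 20%, keep it only if pre-extraction spikes meet those criteria against fresh standards. Investigate anything else.

For a low oxon, try standards made in blank extract, or standard addition, with equal standing times for standards and samples. Neither is a proven fix, so require independent pre-extraction spikes to pass across your reporting range.

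Keep solvent standards for the two parents, and release lots only once each sum includes a verified oxon result.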